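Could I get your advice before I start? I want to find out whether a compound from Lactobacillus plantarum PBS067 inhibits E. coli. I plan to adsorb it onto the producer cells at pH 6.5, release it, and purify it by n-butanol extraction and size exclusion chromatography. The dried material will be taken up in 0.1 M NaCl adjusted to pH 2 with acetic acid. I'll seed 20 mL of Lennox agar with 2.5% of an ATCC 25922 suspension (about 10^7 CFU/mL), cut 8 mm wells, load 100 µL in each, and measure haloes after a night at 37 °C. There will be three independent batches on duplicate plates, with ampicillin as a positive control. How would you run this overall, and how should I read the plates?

Let's follow the material from culture to well. At pH 6.5, a cationic peptide should stick to the cells while most lactic acid leaves in the supernatant. Release may be incomplete, butanol may leave polar material behind, and the column may retain some, so we keep every fraction. Drying removes the butanol. These losses could hide activity, but would not create it.

Then we add the solvent. Could pH 2 alone clear the lawn? With HCl, we would load only about 1 µmol of acid, which the agar would largely buffer. But acetic acid has a pKa of 4.76, so reaching pH 2 takes roughly 4 to 6 M. Each well then receives about 0.5 mmol. Even spread through all 20 mL, that is roughly 25 mM, enough to inhibit E. coli in weakly buffered Lennox agar. Near the well there is far more, and the undissociated acid enters cells and acidifies them. Ampicillin and repeat batches cannot reveal this.

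As written, we should expect large haloes with or without an active compound. We should instead dissolve it in saline at pH 6 to 6.5, or use dilute HCl if it needs acid. Alongside a twofold dilution series and ampicillin, we load the exact vehicle and uninoculated medium taken through the purification, matched for pH. We then measure diameters, stating that they include the 8 mm well. Dose-dependent clearing with inactive blanks supports inhibition by the purified material, which we confirm by broth dilution at controlled pH.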